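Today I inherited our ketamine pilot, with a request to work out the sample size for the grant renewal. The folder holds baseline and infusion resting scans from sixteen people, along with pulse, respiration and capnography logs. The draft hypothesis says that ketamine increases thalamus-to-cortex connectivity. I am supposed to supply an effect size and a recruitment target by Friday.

I could regress out the logs and divide the mean change by its standard deviation. But I might then be powering a grant to detect artefact. Ketamine disturbs physiology, and structured noise survives good recordings. Physiological or tissue models can show mainly increases where independent component analysis (ICA) cleaning shows mainly decreases, so even our hypothesised direction is unsettled.

I need spatial ICA on all the runs, and I must look over the noise labels in both states. My preferred regression will contain those components, physiology and 24 motion terms. For comparison, I'll keep motion and use just ICA, just physiology, then just white matter and CSF.

What if piling on regressors produces decreases by itself? I'll randomise the phases of the ICA and physiological regressors until each has |r| < 0.1 with its source, then put them in the tissue model. Getting the ICA pattern back would point to nonspecific signal loss.

Only then will I calculate effect sizes from atanh(r_drug) − atanh(r_baseline). I'll budget from the preferred model and show the others, since none is ground truth. If signs disagree, our hypothesis should be two-sided.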